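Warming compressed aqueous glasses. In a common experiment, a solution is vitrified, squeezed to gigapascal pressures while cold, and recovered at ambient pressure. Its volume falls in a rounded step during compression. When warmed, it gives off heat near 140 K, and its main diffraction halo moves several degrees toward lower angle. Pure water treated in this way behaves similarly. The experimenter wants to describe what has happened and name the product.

Compare the glass transitions of the dense and expanded states before naming either process or product. A solute-dominated glass can relax at almost the temperature of water's polyamorphic transition, so all the observations above fit either mechanism.

Pressure-anneal a concentration series that includes water and a concentrated reference. One route is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Scan each sample just beyond its first exotherm, avoiding crystallization. Hold near 128 K for 30 minutes, cool, and scan again.

The magnified first scan matters most. Polyamorphic samples have a separate, lower glass transition, near 120 K for LiCl at 30 K/min. Relaxing samples show the reference's single large transition in both scans, near 140 K for LiCl. Finding that large step only on rescanning does not establish relaxation.

Cross-check with diffraction about every 2 K. A jump with coexisting halos supports polyamorphism, while drift favors relaxation provided calorimetry agrees. Results vary among laboratories, so verify these signatures across your own series.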